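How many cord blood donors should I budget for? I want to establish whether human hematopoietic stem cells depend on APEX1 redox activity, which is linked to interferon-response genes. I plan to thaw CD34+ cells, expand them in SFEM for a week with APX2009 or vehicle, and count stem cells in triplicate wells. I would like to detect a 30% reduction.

Before calculating power, ask whether losing this one input would move your endpoint. Where two inputs can each support an outcome, removing either changes little, however often you repeat it. Helicobacter keeps swimming away from acid after losing one of two overlapping receptors, and stops only when both are gone.

Cytokines in your wells might be such an overlapping input. Extra donors would then buy a precise underestimate.

In mouse cultures, albumin-containing SFEM promotes differentiation and inflammatory cytokines, and hides this dependence even at higher doses, probably by replacing basal interferon signaling. Human cells may differ, so start with a pilot of perhaps three donors. Split each between drug and vehicle in SFEM and in an albumin-free polyvinyl alcohol (PVA) medium suited to human cells. Check that controls grow and that cytokines are lower in PVA. From absolute counts, calculate each donor's log drug-to-vehicle ratio in both media. Size the study from the variation in those ratios, and keep PVA in it before declaring the pathway dispensable.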